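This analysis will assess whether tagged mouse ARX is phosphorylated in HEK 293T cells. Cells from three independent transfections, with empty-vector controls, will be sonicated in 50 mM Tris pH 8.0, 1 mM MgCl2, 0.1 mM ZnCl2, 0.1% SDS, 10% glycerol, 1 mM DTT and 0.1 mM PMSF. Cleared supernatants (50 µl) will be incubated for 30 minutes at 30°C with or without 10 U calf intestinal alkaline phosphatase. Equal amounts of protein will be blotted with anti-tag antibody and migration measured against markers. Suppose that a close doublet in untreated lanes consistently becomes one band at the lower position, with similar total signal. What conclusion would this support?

Let's start with what the phosphatase shift assay needs. It is best established on soluble proteins with accessible phosphates that slow migration, in a buffer where the enzyme works. ARX is a nuclear transcription factor, but sonication with a little SDS should release it, and we are seeing it in the cleared supernatant. We also have pH 8, magnesium and zinc, with no chelator or added phosphate, which suits the enzyme. Could SDS or DTT inhibit it? Perhaps partly, but that would leave the doublet standing, so it cannot explain a collapse.

Next we ask whether proteolysis could trim the upper band into the lower one, since we have a crude lysate with only a little PMSF. Our untreated sample spends the same 30 minutes at 30°C and keeps its doublet, so lysate proteases are a poor explanation. A contaminant in the phosphatase would have to clip the upper form precisely to the lower position, spare the tag and lose no appreciable signal. That is unlikely, and blocking the collapse with phosphate or vanadate would confirm the point.

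Finally, endogenous phosphatases could strip some ARX during handling. That would make us underestimate the upper form, but would not create a dependence on added enzyme.

So we can conclude that tagged mouse ARX is phosphorylated in HEK 293T cells, with the upper band being a phosphorylated form that converts to the lower one. We have not identified the sites or kinase, and the lower band could still carry phosphates that do not alter mobility.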